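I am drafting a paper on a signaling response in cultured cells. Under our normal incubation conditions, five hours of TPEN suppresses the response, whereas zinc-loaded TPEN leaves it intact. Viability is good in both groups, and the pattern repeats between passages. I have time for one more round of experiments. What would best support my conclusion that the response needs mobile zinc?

Spend that round running vehicle, TPEN, PSP-2 and PSP-2 preloaded with equimolar Cu(I) side by side. PSP-2 crosses membranes and is selective for Cu(I), so it addresses the alternative your data leave open.

Your cells have oxygen, which allows TPEN to drain well-buffered Cu(I) by holding it as Cu(II). Zinc-loaded TPEN is poor at capturing copper, so its inactivity shows only that you need unoccupied chelator.

First check viability over a range of PSP-2 doses, with and without copper. A concentration of 10 µM is a reference point for five hours in fibroblasts, but other cells need titration. Save pellets from the main run for inductively coupled plasma mass spectrometry.

If PSP-2 mimics TPEN and copper loading removes its effect, rewrite the paper to implicate copper and leave zinc open. If both forms act, suspect something besides chelation. If copper falls with PSP-2 yet the response survives, your proposal gains ground. You would still need zinc imaging or transporter manipulation to distinguish zinc from manganese and iron.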